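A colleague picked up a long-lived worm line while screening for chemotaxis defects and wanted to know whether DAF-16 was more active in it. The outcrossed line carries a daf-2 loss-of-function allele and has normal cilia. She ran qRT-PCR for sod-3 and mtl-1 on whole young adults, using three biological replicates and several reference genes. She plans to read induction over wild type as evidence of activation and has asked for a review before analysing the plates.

Go ahead with the analysis as planned. Calculate −ΔΔCt for each reporter, and read a reproducible rise as consistent with DAF-16 activation. These two genes can mislead in sensory mutants such as daf-10, where they stay flat and the signature lies mainly in lowered DAF-16-repressed genes. Although her line came from a chemotaxis screen, it is a daf-2 mutant with intact cilia, so the standard reporters suit it and the panel needs no additions. As usual, loss of the induction in a daf-16 null background would establish dependence.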